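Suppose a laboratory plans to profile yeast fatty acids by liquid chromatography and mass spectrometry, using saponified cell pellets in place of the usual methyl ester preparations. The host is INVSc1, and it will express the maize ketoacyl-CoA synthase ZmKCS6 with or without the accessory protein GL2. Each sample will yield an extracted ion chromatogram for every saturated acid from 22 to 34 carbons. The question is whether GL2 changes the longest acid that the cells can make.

The answer depends first on how the cells are grown, because no detector can find an acid that was never made. After a conventional 48 hour galactose induction from the GAL1 promoter, this pair roughly doubles the very long chain fatty acids, yet the series ends at the host's own 28:0. Expressed from the constitutive GPD promoter for 72 hours in glucose, it makes 30:0. Induced cultures alone would therefore misrepresent GL2 as affecting only quantity.

Place each gene behind GPD on a high-copy plasmid, and leave the diploid host's elongase genes intact. Prepare four strains, carrying empty vectors, ZmKCS6 alone, GL2 alone, or both genes. Grow them in selective glucose medium at 30°C for 72 hours. Keep the promoter, sugar and duration together, since any of them might account for the difference.

Before saponification, add a trace of 30:0 to a spare control pellet and verify that its ion is detectable. Tabulate total amount and longest chain separately. Credit GL2 with extension when the pair contains a longer acid that all three controls lack.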